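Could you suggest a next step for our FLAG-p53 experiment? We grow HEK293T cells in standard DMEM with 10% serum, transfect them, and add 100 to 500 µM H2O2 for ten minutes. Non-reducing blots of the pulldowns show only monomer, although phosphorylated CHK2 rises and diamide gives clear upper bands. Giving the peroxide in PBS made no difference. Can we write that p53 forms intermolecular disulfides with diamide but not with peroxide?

A disulfide band reflects what has formed minus what the cell has reduced before harvest. Standard DMEM usually contains 4.5 g/L glucose, which probably supplies enough NADPH for reduction to keep pace with peroxide. PBS removes scavengers outside the cells, but those cells were still raised on abundant glucose. Your CHK2 result shows that peroxide arrived, so change the culture conditions before writing that sentence.

1. Grow cells in 1 g/L glucose DMEM with 10% fetal bovine serum and 2 mM glutamine, piloting overnight against several days. Add peroxide in that medium too. This can bring p53 complexes up to roughly diamide levels.
2. Keep high-glucose dishes alongside, with untreated and diamide controls in both media.
3. Before lysis, apply 100 mM N-ethylmaleimide in PBS for five minutes at 37°C. Put 100 mM iodoacetamide in the lysis buffer.
4. Run each pulldown with and without reductant, looking for upper bands that return to monomer.

Support for the glucose effect is limited, and the NADPH explanation is unproven, so let your paired cultures decide the wording.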